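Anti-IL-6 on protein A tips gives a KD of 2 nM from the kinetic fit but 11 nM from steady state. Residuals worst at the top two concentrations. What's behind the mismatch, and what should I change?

My best bet is that the steady state value is too high because the lower concentrations haven't reached equilibrium. With a kon of 100,000 per molar per second, a 2 nM curve needs about two hours to plateau. The poor residuals also suggest a second, weaker binding component at the top, which inflates steady state KD and biases the kinetic fit.

1. Check whether the low curves are still climbing. If so, disregard steady state and extend association to 10 to 15 minutes for a better kinetic fit.
2. Refit both ways without the top two concentrations. If the values converge, suspect nonspecific binding or aggregated IL-6. Test the top concentration on an irrelevant IgG, subtract any signal, and use fresh IL-6 in buffer with 0.1% BSA and 0.02% Tween 20.
3. Look at loading, since crowded tips cause transport limitation and rebinding. Aim for about 1 nm.
4. Check a loaded tip in buffer for antibody loss, and subtract that drift. If it is large, switch to anti-Fc capture or biotinylated antibody on streptavidin. Some antibodies leave protein A faster once antigen binds, which this reference misses. If the misfit persists, record the top concentration for up to two hours, and couple the antibody covalently if the raw trace falls faster than the reference.

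Next time, run twofold dilutions from 30 to about 0.5 nM, dissociate for 20 to 30 minutes, and fit globally to a 1:1 model. Report the kinetic KD if the residuals are random and it holds at half the loading.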